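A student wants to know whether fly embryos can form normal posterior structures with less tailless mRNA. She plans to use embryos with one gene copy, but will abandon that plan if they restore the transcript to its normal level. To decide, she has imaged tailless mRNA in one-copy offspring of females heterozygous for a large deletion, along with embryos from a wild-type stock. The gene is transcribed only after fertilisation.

An early embryo transcribes its genes using machinery and regulators supplied by its mother, so its mRNA levels reflect her genotype as well as its own.

**1. How could these images lead to the wrong decision?**

The deletion mothers lack one copy of many genes, which may change their eggs and raise tailless expression. Partial recovery could look complete, and she would abandon a usable way of lowering the transcript. Imaging additional embryos would preserve that bias.

**2. What should she base the decision on?**

After checking the deletion for maternal genes, she should mate deletion males to females of the control stock, running the opposite cross alongside. For each, R is mean one-copy signal divided by mean two-copy signal, and recovery is 2R − 1. Resampling embryos gives intervals for both ratios and their difference. A paternal R clearly below 1 means her plan can proceed, using deletion fathers.

**3. What if the crosses disagree?**

She should report both and trust the paternal estimate, whose mothers match the controls' mothers. The effect is too little studied to predict its size or sign for her deletion.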